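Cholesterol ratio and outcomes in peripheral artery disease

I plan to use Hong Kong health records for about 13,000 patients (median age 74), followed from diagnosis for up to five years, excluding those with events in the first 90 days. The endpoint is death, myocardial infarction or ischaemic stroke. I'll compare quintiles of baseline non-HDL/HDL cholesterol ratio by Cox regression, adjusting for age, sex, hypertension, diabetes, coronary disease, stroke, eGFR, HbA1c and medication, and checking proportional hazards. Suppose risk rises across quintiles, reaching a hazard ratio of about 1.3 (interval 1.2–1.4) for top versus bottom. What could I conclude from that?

The non-HDL/HDL ratio sets the cholesterol carried in atherogenic particles against that carried in HDL. Cox regression then compares event rates among patients still at risk who are alike on the covariates you entered. A hazard ratio of 1.3 means that the top quintile has events at about a 30% higher rate than the bottom, and your interval puts that at roughly 20–40%.

In patients this old, it is natural to ask whether serious illness altered their cholesterol, with deaths following after the 90-day cutoff. To create your result, illness would have to move those patients preferentially into the higher quintiles. Acute inflammation can do that by lowering HDL, but the deaths most closely tied to it occur early, and your exclusion removes many of them. The slower declines that outlast 90 days, such as frailty, cancer and malnutrition, commonly lower non-HDL cholesterol as well. That leaves the ratio less affected or moves frail patients towards the bottom quintile, which would weaken your association. An excess driven by imminent death would also fade during follow-up, which your proportional hazards check is well placed to show in a cohort of this size. Reverse causation is therefore an unlikely explanation for a steady gradient sustained over five years.

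You could conclude that, among patients with peripheral artery disease who remain event-free for the first 90 days, a higher baseline ratio is associated with a modest, graded increase in the rate of death, myocardial infarction or ischaemic stroke, independently of the factors you adjusted for. That is a prognostic finding, and whether lowering the ratio reduces events is a separate question for treatment trials. Report each quintile's hazard ratio alongside its five-year absolute risk. As a rough illustration, if 40% of the bottom quintile had an event, a hazard ratio of 1.3 would correspond to about 49% of comparable patients in the top.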